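Counting cooperative Pseudomonas colonies is the job of the milk plates I've been reading about. A clear halo reveals one secreted protease, but living on milk protein takes a second enzyme too. Mutants that borrow it from neighbours still make halos and get counted as cooperators. I take from this that testing one requirement can miss failure in another.

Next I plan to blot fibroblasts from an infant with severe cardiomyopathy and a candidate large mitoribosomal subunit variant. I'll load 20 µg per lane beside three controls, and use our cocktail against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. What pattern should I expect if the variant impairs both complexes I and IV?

I too would be judging a whole process by one ingredient, which can persist when others fail. MT-CO2 is my halo, and the remaining complex IV subunits are the unseen enzyme. I expect low NDUFB8, but MT-CO2 could go either way. Although mitoribosomes make it, it can stay normal in deficient fibroblasts, even in fatal disease. How often is unknown. I could mistake a combined deficiency for isolated complex I deficiency.

So I'll blot nuclear-encoded COX4 on a separate membrane and measure respiratory chain activities. I'll call complex IV spared only if activity and several subunits are normal, and I won't hold preserved MT-CO2 against the variant.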